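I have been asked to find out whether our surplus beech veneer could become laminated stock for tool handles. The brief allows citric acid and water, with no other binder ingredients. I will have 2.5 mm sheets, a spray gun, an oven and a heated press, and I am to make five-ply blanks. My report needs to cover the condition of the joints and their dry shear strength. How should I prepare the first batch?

With this binder, poplar sticks well where a coated face meets an uncoated one, and delaminates severely where two equally coated faces meet. The evidence for the failure is a short observation without numbers, and it isn't established for beech. Still, if I followed my gluing habit and wetted both sides of each joint, I might blame the beech for a fault in my preparation.

I'll make the single coat my starting point and borrow the poplar settings.

1. I'll spray one side of four sheets with 50% aqueous citric acid, at about 134 g of solution per square metre, and pencil a cross on that side. The fifth sheet gets nothing.
2. I'll dry the veneers for 6 hours at 60 °C.
3. I'll pile the four sheets with crosses up and grain aligned, then cover them with the fifth. That puts one coat in each joint.
4. I'll press at 180 °C for 20 minutes, running 1.5 MPa for 5 minutes, 3.0 MPa for 10, 1.5 MPa for 2.5 and 0.5 MPa for the last 2.5.

Because the species is different, I also need blanks with a full coat on both mating faces, pressed identically. Those will hold twice the acid, and it is unknown whether quantity or placement is what spoils the poplar joint. In case the workshop wants to coat both sides, I'll include a set with 67 g/m² on each face to separate the two. I can't presume that set will hold.

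I'll inspect every set for delamination and measure dry glue-line shear. If a single-coat blank opens, I'll look for an upside-down sheet before altering anything. My report will make no claim about wet handles, since wet strength isn't established. Unless the beech bonds just as well with two coated faces, I'll specify one coated and one bare face at every joint.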